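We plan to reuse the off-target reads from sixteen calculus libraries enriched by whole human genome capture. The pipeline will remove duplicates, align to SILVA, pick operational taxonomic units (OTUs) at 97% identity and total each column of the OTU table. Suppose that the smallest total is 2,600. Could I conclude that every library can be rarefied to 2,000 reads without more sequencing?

These libraries have been processed for another purpose, and that can leave an early tally looking healthy while fewer items survive a later test. In captured calculus, the fraction of 16S reads assigned to OTUs can fall by half with no decline in the 16S proportion. Nobody knows why, and it may well happen here.

To mislead me, though, the loss would have to come after the number I'm relying on. An OTU table contains only reads that have already been assigned, so 2,600 is what remains after any such loss. Halving it would charge for the loss twice. I could conclude that all sixteen have enough, and rarefy to 2,000 as usual.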